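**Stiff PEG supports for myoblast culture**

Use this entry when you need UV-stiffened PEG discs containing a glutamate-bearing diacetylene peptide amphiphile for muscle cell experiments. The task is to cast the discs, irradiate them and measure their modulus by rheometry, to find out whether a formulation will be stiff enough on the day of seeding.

1. **Bring each stock to pH 7, and do not acidify to gel it.** For one such peptide, and possibly others, pH 5 lowers polymerization and roughly halves cured stiffness, while pH 9 cuts stiffness about tenfold.
2. **Test any new sequence or salt, since the optimum may shift.** Give 5 mM samples at pH 5, 7 and 9, plus pH 7 with salt, 15 minutes of matched UV. Compare integrated absorbance gains over 400–700 nm, repeating at equal dilution if any is cloudy. Keep salt-free pH 7 unless another condition shows a clear gain at least as high.
3. **Mix before exposure**, because irradiated solutions reportedly pipette badly. Use 50 mM peptide in 10% (w/v) 20 kDa 8-arm PEG-DBCO, cross-linked with lysine-bearing diazide peptide (40 mM total azide).
4. **Irradiate at 365 nm for 45 minutes** to polymerize the tails. Measure modulus before and after, because color does not establish stiffness.
5. **Remeasure after a day in PBS**, which can leave only about a quarter of the stiffness. Seed the batches whose soaked modulus meets your target.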